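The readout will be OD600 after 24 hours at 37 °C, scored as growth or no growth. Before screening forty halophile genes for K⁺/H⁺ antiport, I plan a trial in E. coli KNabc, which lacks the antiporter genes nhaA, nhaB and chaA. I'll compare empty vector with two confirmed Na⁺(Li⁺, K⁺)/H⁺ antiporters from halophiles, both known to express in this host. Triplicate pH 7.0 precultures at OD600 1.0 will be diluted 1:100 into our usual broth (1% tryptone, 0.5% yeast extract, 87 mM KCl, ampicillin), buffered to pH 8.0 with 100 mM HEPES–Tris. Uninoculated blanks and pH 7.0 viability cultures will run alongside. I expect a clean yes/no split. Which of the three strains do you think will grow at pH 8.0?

For a clean split, I need the empty vector to fail at pH 8.0, so what would stop it growing? KNabc works as a selection host because it exports sodium poorly. Add around 0.2 M NaCl and it stalls unless a plasmid restores efflux. My broth, though, replaces NaCl with KCl, which is how this strain is normally kept healthy. I've removed the usual selective pressure and am relying on potassium and pH to replace it.

Is 87 mM potassium enough? Losing ChaA removes one export route, but E. coli normally holds a few hundred millimolar potassium inside and has other ways to release it. I have little reason to expect toxicity at this concentration.

Is pH 8.0 enough? The cytoplasm sits around 7.5 to 7.8, so the cells need only stay a few tenths of a unit below the medium. That is a small demand, and KNabc retains other systems, including MdfA, that can bring protons in. The buffer should limit drift, and any acidification would ease the stress.

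Tryptone and yeast extract do contribute sodium, perhaps 10 to 20 mM, and sodium sensitivity rises with pH. Tris could add some stress too. This is the best case for the empty vector failing, and I can't exclude it, but at roughly a tenth of the usual selective dose I expect slowing rather than arrest.

Would I see slowing? I start at OD600 0.01, so reaching 0.5 takes under six doublings. Even a four-hour doubling time scores as growth at 24 hours. Known expression of the two antiporters doesn't help if the host needs no rescue, and neither the blanks nor the pH 7.0 cultures make the condition selective.

I therefore expect all three strains to grow, including the empty vector. Before screening forty genes, I'll run these three through a KCl series at pH 8.0, from 87 to about 700 mM, and proceed only at a concentration where the empty vector fails and an antiporter strain grows.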